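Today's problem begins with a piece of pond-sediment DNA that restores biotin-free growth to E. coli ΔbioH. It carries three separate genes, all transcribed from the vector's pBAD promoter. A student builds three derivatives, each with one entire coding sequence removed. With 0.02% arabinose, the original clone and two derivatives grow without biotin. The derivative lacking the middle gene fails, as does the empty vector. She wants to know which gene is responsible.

Most of you would take the induced plate as it stands and pick the middle gene, and you would be right. Induction becomes treacherous with point mutants, because cells need so little biotin that a large supply of feeble enzyme can keep them growing. Those mutants should be scored without arabinose whenever the wild type permits. But she removed whole coding sequences. There is no weakened protein left to overproduce, so growth really does show that the deleted gene is unnecessary under these conditions.

She can therefore finish in the ordinary way. She repeats the streaks on minimal glycerol agar with antibiotic, the same arabinose and 0.1 units of avidin per milliliter to bind stray biotin. Alongside, she uses induced plates with biotin and no avidin to confirm that the failing strain is healthy. Then she clones the middle gene alone and induces it, since a deletion can disturb the expression of a neighbor. If that clone grows without biotin and the empty vector does not, she has her gene.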